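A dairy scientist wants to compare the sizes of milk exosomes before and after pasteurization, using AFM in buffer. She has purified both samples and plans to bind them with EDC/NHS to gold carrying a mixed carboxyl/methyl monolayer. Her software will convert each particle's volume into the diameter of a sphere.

**1. What should she change?**

She should use mica coated with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then exosomes in amine-free buffer, with 30 minutes and PBS rinsing per step. It typically captures more vesicles and flattens them less.

**2. Won't the software compensate on gold?**

No. Equivalent diameters there can fall by about half, possibly because vesicles burst or bind selectively. The conversion only corrects shape.

**3. How can she verify her choice?**

Evidence is sparse, especially for milk, so she should prefer whichever surface matches electron microscopy of both samples.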